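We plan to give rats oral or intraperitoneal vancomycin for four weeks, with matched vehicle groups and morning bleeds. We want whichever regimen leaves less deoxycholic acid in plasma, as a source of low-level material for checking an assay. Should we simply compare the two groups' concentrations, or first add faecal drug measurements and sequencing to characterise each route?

Compare the concentrations directly. Before settling on that, I considered whether one arm was being treated as inactive, since a comparator that shares the treatment's action makes the action look smaller. Repeated intraperitoneal vancomycin does lower secondary bile acids and hippuric acid in rats, possibly by entering the gut in bile. Anyone subtracting that arm to isolate a microbial effect could underestimate it.

That mistake requires assigning the difference to a mechanism, and you are only choosing the plasma with less analyte. Whatever injection does to the bacteria is already part of the concentration you care about. Faecal data could explain the ranking but could not change it. Oral dosing typically gives the larger fall, so compare log concentrations as usual and take the lower group.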